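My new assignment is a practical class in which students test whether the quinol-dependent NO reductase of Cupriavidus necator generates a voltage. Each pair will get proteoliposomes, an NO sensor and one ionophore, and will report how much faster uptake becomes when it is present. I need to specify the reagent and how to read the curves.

The reagent must only release the gradient. Evidence is slim, but one enzyme of this family is slowed in detergent by valinomycin and untouched by CCCP. In liposomes they stimulate it alike, so hidden coupling isn't demonstrated. I'll try class doses on our solubilised protein, alongside untreated and solvent blanks, and issue whichever preserves activity.

Initial slopes are tempting, but abundant NO clearly inhibits that enzyme's liposomes only after uncoupling. I'll find our optimum from full depletion curves, and have everyone divide uncoupled by coupled rate at that one low concentration.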